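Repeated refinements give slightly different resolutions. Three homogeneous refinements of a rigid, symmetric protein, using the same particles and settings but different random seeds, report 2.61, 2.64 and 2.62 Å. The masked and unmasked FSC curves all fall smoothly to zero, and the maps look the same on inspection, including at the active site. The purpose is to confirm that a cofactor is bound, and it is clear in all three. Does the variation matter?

No, a spread of 0.03 Å is normal variation between runs. The random seed can change how particles are divided into half-sets and how the alignments settle, which slightly moves the point where the FSC crosses 0.143. For a typical box, your whole range amounts to only about one Fourier shell. Smooth curves and matching maps are what a stable refinement should give, and there is no need to run more.

Take one run forward, such as the first or the middle one, and describe it as 2.6 Å in the text. Use that run's exact value for deposition, and keep its half-maps, mask and FSC curve together. Don't average the three maps or present their spread as an error bar, because they come from the same particles.

The case for the cofactor rests on its density and surroundings, so I'd finish as follows:

- Fit the cofactor with the appropriate restraint dictionary, and check that its geometry, hydrogen bonds and any metal coordination make chemical sense.
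- Compare its density and refined B-factors with those of neighboring residues. Similar values are consistent with high occupancy, although they don't measure it precisely. Somewhat weaker density at carboxylates or solvent-exposed ends is common.
- Report a ligand Q-score or real-space correlation, together with the local resolution at the site.
- Show the cofactor and surrounding side chains at the same contour level, and state the contour, sharpening and any carving radius in the legend. A supplementary view of the two half-maps is an easy way to show reproducibility.

If your starting reference was generated ab initio or lacked the cofactor, mention that in the methods, since it answers any question about reference bias. You would only need further evidence, such as mass spectrometry, if your claim depended on distinguishing nearly identical compounds, or spectroscopy if it depended on oxidation state. For showing that the cofactor is bound, you have what you need.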